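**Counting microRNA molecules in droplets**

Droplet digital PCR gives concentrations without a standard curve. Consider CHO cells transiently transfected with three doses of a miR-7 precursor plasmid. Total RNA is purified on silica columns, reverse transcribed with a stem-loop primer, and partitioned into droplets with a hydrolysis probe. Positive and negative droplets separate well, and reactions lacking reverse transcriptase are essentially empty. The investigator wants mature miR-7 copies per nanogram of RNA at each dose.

Partitioning counts amplifiable molecules regardless of their origin. Plasmid copurifies with total RNA, and precursor-encoding DNA can yield product in stem-loop assays despite the probe. Most of this signal arises through reverse transcription, probably because the enzyme also copies DNA. Empty no-RT reactions therefore cannot validate the count, and a rise with dose could partly reflect the plasmid itself.

Digest 5 µg RNA with 4 units of RNase-free DNase I in 20 µL of 1× buffer containing 40 units of RNase inhibitor for one hour at 37°C. Add EDTA to 5 mM, heat at 75°C for 10 minutes, and chill. Carry a matched aliquot through without DNase. Remeasure both and reverse transcribe 10 ng of each.

Divide target copies by reference copies in each aliquot. Fold inflation is the mock ratio divided by the treated ratio, and a value within replicate error of one suggests little interference. Report counts from treated RNA.

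The evidence covers only a few qPCR assays, so run plasmid alone, with and without digestion, to confirm susceptibility and removal in your droplet assay.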